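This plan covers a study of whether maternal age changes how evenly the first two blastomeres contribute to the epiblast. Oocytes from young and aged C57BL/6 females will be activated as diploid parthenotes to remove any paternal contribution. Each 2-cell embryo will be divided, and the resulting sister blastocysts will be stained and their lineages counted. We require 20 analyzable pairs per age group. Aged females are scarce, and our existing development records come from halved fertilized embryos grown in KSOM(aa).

Medium selection. The existing records will not set the sample size. Split parthenotes can mostly fail in KSOM(aa) even when split fertilized embryos and intact parthenotes form blastocysts in it. We will begin with SAGE 1-Step and compare it with G-TL, another single-step human IVF medium, using about 25 split parthenotes per medium from shared activations of young oocytes. Intact parthenotes will check activation and general culture conditions only. The failure is known from one laboratory and a different strain, B6C3F1, so our own pilot will decide.

Sample size. After 72 hours, we will record pairs with two, one or no blastocysts. Each age group needs 20/(a × s × q × r) oocytes. Here a is the diploid 2-cell fraction, s is pair survival after splitting, q is the lower confidence bound for the fraction giving two blastocysts, and r is pair recovery through imaging. We will recheck these values on the first aged batch.

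Outcome. Higher-to-lower sister ratios will be compared with random binomial partitioning within each age group, with zeros reported separately.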